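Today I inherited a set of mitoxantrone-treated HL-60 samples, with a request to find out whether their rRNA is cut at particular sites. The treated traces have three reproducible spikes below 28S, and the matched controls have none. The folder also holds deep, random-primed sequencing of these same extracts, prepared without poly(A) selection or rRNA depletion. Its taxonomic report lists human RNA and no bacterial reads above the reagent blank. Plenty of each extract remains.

The usual move is to take sharp peaks as candidate cleavage products and map them. Its weakness is that Mycoplasma can make drug-treated cells give tidy bands where clean cells would give a smear, and neither repetition nor intact controls would expose that.

But I have deep sequencing of these exact extracts, with nothing done to remove bacterial RNA. An infection shaping these traces should have contributed plenty of bacterial rRNA reads, and there are none above background. That concern doesn't apply, so I'll map as usual.

I'll blot treated and control RNA, probe for each end of 28S, and match the bands to the spikes by size. For any unassigned fragment, I'll try internal 28S probes and, if it is small enough, an 18S probe. Then I'll use primer extension to locate the new 5′ ends.

If the same ends recur across treated samples, I can report preferred cleavage sites. Apoptosis can generate discrete fragments and is worth testing next, but I'll need separate evidence before naming a pathway or nuclease.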